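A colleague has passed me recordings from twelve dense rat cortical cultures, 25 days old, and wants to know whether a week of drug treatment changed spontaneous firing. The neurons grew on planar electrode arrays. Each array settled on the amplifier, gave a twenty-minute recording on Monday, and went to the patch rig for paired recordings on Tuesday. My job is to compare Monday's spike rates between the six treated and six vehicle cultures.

Do I need to discard the beginning of each file? That would matter if a pipette had just approached or sealed onto a neuron in the network. The mechanical stimulus can spread calcium to neighboring cells and leave them easier to fire for minutes, which is why one waits 5 to 10 minutes after the latest seal.

These spikes, however, came from electrodes the cells had grown on, and the patching happened the following day. No seal preceded the data, so there is nothing of that kind to wait out. The arrays had already settled, and I can use all twenty minutes.

I will apply the same spike detection settings and active-electrode criterion to every file. For each electrode, the rate is its spike count divided by 1,200 seconds. I will average within each culture and also report how many electrodes were active. Then I will compare treated with vehicle cultures, using the culture as the replicate, and give the difference with a confidence interval.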